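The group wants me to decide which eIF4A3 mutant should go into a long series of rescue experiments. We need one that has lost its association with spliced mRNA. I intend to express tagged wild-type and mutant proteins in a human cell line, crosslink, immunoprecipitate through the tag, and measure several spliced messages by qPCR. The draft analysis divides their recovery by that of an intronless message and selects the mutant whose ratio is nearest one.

A ratio of one only tells me that two RNAs were recovered equally. In human cells, intronless RNAs as a class crosslink to eIF4A3 above control, although more weakly than spliced ones. If my reference is enriched twofold, a target also enriched twofold will look unbound, and I could build the rescue series on a mutant that still binds. The picture is not the same in every lab, and some intronless messages look negative, so I have to find out whether this matters for mine.

First, I'll prepare three biological replicates per construct. Each lysate gets divided equally between the tag antibody and the same amount of a matched irrelevant antibody, with an input aliquot set aside.

Second, I'll assay the spliced targets, the planned reference and two more intronless candidates in every fraction.

Third, provided PCR efficiency is close to 100%, I'll calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), with f equal to input volume divided by lysate volume per IP. Enrichment is tag recovery divided by control recovery, and both recoveries go in my table. Where a control is too low to quantify, I'll use the quantification limit and mark the enrichment as a minimum.

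Fourth, I'll inspect the candidates construct by construct. For any above control, I'll deplete the tagged protein and see whether recovery drops. The irrelevant antibody cannot tell me whether the tag antibody catches something else.

Finally, I'll settle the baseline. A reference at control level for every construct can stay. Otherwise, my first attempt will use each spliced amplicon's own control recovery, with the intronless messages shown alongside for comparison. I'll nominate a mutant only if its spliced targets fall to the checked baseline while those of the wild type stand clearly above it.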